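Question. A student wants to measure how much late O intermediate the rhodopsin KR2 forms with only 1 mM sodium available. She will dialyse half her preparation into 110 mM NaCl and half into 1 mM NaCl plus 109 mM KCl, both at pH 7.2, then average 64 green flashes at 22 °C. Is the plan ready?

Model answer. Her depleted sample is also a treated sample, and nothing tests that treatment. Whatever it does will be misread as baseline. Pharmacologists face this with decayed nitric oxide donor, an apparent blank that can block receptor responses, probably through decomposition products.

Here the untested addition is potassium. KR2 can pump it weakly, probably generating a small O signal, so she risks overestimating what 1 mM sodium achieves.

Published experience is inconsistent, so she needs a check before proceeding. She should dialyse a third portion into 1 mM sodium plus 109 mM non-transported N-methyl-D-glucamine, matching pH and ionic strength, and take her answer from it. Any excess in KCl points to potassium. An absent O signal would not demonstrate proton pumping, because amplitude can change while transport does not.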